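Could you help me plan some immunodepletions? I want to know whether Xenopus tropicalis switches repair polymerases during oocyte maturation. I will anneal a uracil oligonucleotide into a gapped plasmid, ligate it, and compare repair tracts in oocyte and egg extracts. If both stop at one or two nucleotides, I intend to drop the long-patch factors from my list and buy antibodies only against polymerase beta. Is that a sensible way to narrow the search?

Hold the antibody order until you have measured tracts on supercoiled DNA too. Your ligation yields a relaxed circle. In Xenopus egg extract, a uracil plasmid can give nothing beyond two nucleotides in that state, yet give longer tracts roughly two times in three once negatively supercoiled. Short tracts in both extracts could therefore lead you to discard the very factors you want to study. Your oocyte and egg preparations may respond to different degrees, so test each.

First, make enough ligated plasmid to split. Set up 150 µg in about 100 µl of 1× buffer with 0.5 µl of Supercoil-It HS, and let the gyrase work for three hours at 37°C. Carry the second half alongside with the enzyme omitted. Clean up both by phenol-chloroform extraction and precipitation. Use an intercalator-free or chloroquine gel to make sure that one is supercoiled and the other relaxed.

Next, run each form in each extract, using independent extract preparations as replicates. Try 150 nM plasmid with 1.5 µg/µl protein for about an hour, and establish that repair goes to completion. Equalize DNA and protein across all reactions. Tract sizes move with even a two-fold change in extract concentration, which you might mistake for an effect of maturation.

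Then score tracts from the uracil downstream, comparing the two forms within each stage before comparing stages. Include a few different downstream sequences before calling either stage restricted to short tracts, since sequence also affects length.

Where the forms match within replicate scatter, the relaxed circle will serve for that extract, lesion and sequence. Where they diverge, report both by topology and carry both into the depletions. If either stage makes long tracts on either form, keep the long-patch factors on your antibody list.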